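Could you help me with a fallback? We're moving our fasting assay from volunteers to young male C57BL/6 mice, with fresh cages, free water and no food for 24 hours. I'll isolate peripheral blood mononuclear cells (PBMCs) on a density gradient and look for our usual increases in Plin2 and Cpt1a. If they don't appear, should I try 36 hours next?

Notice that you're changing the organism while keeping the definition of success. A transcript that reports a treatment in one species may ignore it, or move backwards, in another. Increasing the treatment then means chasing a signal that may never come.

Your human markers could make an adequate mouse fast look too mild, and cost the animals twelve more hungry hours. At 24 hours, the PPARα targets Cpt1a and Slc25a20 can fail to rise in mouse PBMCs, and Plin2 can drop. The cause is unknown. Stage of fasting may contribute, but that doesn't establish that longer would help.

Keep the duration and test for repression of the SREBP-1 pathway, in which Srebf1, Insig1 and Scd1 should all decrease. Findings vary among labs, so check this in your first few mice against a properly fed baseline. Confirm the fast separately through lower glucose and insulin, β-hydroxybutyrate near 1 mM and roughly 13% weight loss. If those changes appear and the three genes fall, keep the samples, even with Cpt1a flat and Plin2 down.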